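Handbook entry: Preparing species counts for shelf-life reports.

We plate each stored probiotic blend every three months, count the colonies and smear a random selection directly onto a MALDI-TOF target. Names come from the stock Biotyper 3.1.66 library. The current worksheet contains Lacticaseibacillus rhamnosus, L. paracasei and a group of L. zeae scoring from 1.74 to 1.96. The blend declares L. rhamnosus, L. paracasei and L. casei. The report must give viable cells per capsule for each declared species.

1. Mark the L. zeae colonies as probable L. rhamnosus. With this preparation and library, that is their likeliest identity at scores of 1.7–2.0. Crediting them to their closest relative, L. casei, would probably distort both counts. L. rhamnosus can miss its own entries despite having many reference spectra.
2. Respot them with 70% formic acid, because better spectra may improve the matches.
3. Run L. rhamnosus PCR first, with primers known to exclude L. zeae and L. casei. Include L. rhamnosus as the positive control and L. zeae, L. casei and L. paracasei as negatives to expose cross-reactions.
4. Confirm positives independently before renaming them, since the expectation rests on one laboratory's experience. Take negatives with amplifiable DNA through L. casei and L. paracasei assays, then housekeeping gene sequencing.
5. Multiply the total viable count by each species' confirmed share of the random picks. Uncorrected names could lose roughly a quarter of the L. rhamnosus.
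6. Before reporting any species as absent, run PCR on pooled growth and the product, because picking can miss minority species.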